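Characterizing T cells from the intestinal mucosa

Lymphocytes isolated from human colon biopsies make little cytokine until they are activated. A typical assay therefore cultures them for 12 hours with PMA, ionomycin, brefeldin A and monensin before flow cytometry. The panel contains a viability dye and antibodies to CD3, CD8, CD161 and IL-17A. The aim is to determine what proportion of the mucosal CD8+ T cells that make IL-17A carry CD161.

Stain viability, CD3 and CD8 first, but hold back anti-CD161 until the cells are fixed and permeabilized. Strong stimulation lowers surface CD161, apparently by internalization, so surface staining scores some positive cells as negative. Clone DX12 can still bind after treatment with Foxp3/transcription factor buffers. Add it with anti-IL-17A in permeabilization buffer for 30 minutes at 4°C. Divide CD161+ producers by all CD8+ producers, and report the result as combined surface and intracellular CD161. Evidence is limited and recovery may be partial, so compare both staining orders in stimulated and resting mucosal cells.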